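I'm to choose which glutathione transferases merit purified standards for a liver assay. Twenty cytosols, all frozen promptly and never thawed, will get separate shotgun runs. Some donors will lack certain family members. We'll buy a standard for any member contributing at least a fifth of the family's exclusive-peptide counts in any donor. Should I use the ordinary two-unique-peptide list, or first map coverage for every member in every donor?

Freeze-thaw damage is the familiar concern with banked cytosol, but these have never been thawed.

I do notice that I'd be accepting similar proteins on slight evidence. A donor without a gene can still produce several of its unique identifications, perhaps by carryover or misassignment, and so be mistaken for a carrier. Some entries on my list may well be of that kind.

Could one change the purchase? Background in separate runs is at trace level, and a member needs a fifth of this abundant family's counts to qualify. False entries will sit far below that line, so mapping coverage to remove them would leave me ordering the same standards. I'll take the ordinary list, calculate each member's share per donor, and order those reaching 20%.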